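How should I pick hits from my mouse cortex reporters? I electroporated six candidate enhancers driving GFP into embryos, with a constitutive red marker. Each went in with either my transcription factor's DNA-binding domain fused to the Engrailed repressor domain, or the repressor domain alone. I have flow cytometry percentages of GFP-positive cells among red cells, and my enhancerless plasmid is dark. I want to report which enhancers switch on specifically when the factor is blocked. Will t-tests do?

**Best answer:** You need another reporter first. Such fusions can lift even unrelated enhancers roughly two- to fourfold over the repressor alone, and a t-test will call that significant. Your dark plasmid cannot rule this out, because it may have too little activity to show a rise.

Clone an enhancer from an unrelated cortical cell type into the same backbone, preferably several. Your factor must not specifically control the enhancer or that cell type, and the signal must be countable at harvest. Run it beside your candidates under both effectors, with about four biological replicates in each of two independent experiments.

For every reporter, calculate F = mean percentage with fusion / mean percentage with repressor alone. Then take S = F(candidate) / F(reference). A hit must rise significantly and have S clearly above 1 both times. Anything resembling the reference is indistinguishable from background, however tiny its p-value.

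Don't use fourfold as a cutoff. That range rests on one fusion in one tissue, so let your reference tell you what applies in cortex.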